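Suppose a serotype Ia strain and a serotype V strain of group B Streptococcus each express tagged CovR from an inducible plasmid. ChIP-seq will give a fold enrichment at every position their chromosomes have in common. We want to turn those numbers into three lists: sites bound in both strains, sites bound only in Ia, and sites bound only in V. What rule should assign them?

Lists from one low induction can misfile shared sites as exclusive. Enrichment reflects occupancy and recovery, and occupancy depends on CovR abundance and phosphorylation. Abundance, phosphorylation or recovery might therefore push a site below threshold, and phosphorylation can do so in either strain.

Stronger induction narrows the gap, so run both strains at 50 and 200 ng/ml anhydrotetracycline. Phosphorylation findings vary between labs, so check yours with Western and Phos-tag blots before declaring exclusivity. Compare individual enrichments rather than totals, separating promoters from non-promoters. Assign "both" wherever each strain passes the same threshold at either dose.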